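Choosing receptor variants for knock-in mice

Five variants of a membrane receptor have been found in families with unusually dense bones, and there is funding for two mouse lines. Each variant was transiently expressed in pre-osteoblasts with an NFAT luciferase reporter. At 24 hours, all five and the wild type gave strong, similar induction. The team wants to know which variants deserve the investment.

Repeat the assay before choosing. Overexpression can saturate even indirect signaling within a day, concealing differences of around threefold. Harvest about 9 hours after transfection, or titrate receptor plasmid in twofold steps from about 6 ng per 24-well culture, holding reporter and total DNA constant. Nine hours is only a lightly tested starting point, so confirm that signals exceed the neutral control and still rise with time or dose. Within one such condition, divide each variant's fold induction by the wild type's. Shortlist on that ratio, provided protein levels match.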